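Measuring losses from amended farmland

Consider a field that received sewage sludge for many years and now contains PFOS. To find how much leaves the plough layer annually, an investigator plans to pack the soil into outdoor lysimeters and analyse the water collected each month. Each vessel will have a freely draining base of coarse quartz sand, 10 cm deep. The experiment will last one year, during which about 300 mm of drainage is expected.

The base must be sized before it is built. Although quartz sorbs little PFOS, drained sand contains air-water interfaces that store what the soil releases, so the leachate understates the loss.

The drainage needed for breakthrough is D = L(θ + KA). Here L is bed thickness, θ is operating water content, K is the interfacial partition coefficient, and A is interfacial area per volume. Taking θ = 0.07, K = 0.15 cm and A = 43 cm⁻¹ gives about 65 mm per centimetre of sand. The proposed base therefore requires some two years of drainage, and even half of it could mask the whole experiment. These values rest on limited evidence, so repeat the calculation with K from 0.03 to 0.6 cm.

Aim for D below about a tenth of total drainage. Here that means omitting the sand and resting the soil on fine stainless mesh over a perforated plate. This support is untested, so compare PFOS and conservative tracer breakthrough at realistic unsaturated flow. A saturated test can pass misleadingly. Finally, extract any underlayer with its pore water and include it in the mass balance.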